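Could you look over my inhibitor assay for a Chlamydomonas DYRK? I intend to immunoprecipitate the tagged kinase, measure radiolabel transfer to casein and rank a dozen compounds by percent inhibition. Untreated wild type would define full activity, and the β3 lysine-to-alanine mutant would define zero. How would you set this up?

Setting zero with the lysine mutant is customary, but any activity it retains will inflate your inhibition values. One trypanosome DYRK's lysine mutant is roughly half active in vitro, even though it mimics a knockout in cells.

Compare yours with wild type and a mock immunoprecipitation, using blot-matched enzyme, linear reaction times and your screening ATP concentration. If only wild type rises well above mock, proceed. If the mutant does too, remake it alongside catalytic-aspartate and activation-loop mutants. Set zero with a well-expressed one that reads close to mock.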